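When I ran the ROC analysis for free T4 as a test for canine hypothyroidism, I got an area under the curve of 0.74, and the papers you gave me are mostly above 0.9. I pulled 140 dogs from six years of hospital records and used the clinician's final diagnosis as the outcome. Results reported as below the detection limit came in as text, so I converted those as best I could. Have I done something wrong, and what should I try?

Possibly, and I'd check the text conversion first. Results below the detection limit should mostly belong to your clearest hypothyroid dogs, so if they became missing values and were dropped, or were turned into misleading numbers, the area under the curve (AUC) would fall. Go back to the raw export and give them all one value below the lowest measured result. ROC analysis uses only ranks, so the exact number doesn't matter. If the limit changed over the years, tie everything below the highest limit at one value. Confirm that all 140 dogs reach the analysis and that low values count as positive.

Next, plot free T4 by diagnosis and by date. A step over time suggests a change of units, method, kit or laboratory. Convert to common units (1 ng/dL is about 12.9 pmol/L), and analyse dialysis and analogue results separately, since the methods aren't interchangeable. Keep only each dog's first diagnostic sample, because a hypothyroid dog already on levothyroxine will look normal.

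Then examine the diagnoses. Define hypothyroidism in advance, ideally by TSH stimulation or scintigraphy, or otherwise by compatible signs, raised TSH and a documented lasting response to treatment. Have someone apply that to every record without seeing the free T4, and run the analysis with and without uncertain cases. Wrong labels lower the AUC, although clinicians having used free T4 to make the diagnosis tends to inflate it.

Your population may also simply be harder. Severe illness, glucocorticoids and phenobarbital lower free T4 in euthyroid dogs, an overlap you wouldn't see with healthy controls. Try a secondary analysis without those dogs, and check whom each paper included. If free T4 was ordered only after a low total T4, that selects the sick euthyroid dogs most likely to have low free T4 too, even by dialysis. The size of this effect is uncertain and varies between laboratories, so check it in your own low-T4 dogs whose results normalised after recovery.

Record the AUC and its 95% confidence interval after each change. With only 20 or 30 hypothyroid dogs, the interval could be about 0.1 either way. If 0.74 survives these checks, report it as the test's performance in your hospital, without dropping dogs to match the papers.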